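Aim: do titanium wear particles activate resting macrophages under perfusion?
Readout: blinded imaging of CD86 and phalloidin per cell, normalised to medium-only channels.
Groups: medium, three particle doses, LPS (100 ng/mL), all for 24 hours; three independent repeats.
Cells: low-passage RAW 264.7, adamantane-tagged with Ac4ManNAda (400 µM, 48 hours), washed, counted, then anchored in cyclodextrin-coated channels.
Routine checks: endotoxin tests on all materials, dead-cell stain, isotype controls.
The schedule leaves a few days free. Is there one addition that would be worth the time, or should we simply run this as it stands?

Endotoxin is the usual false positive with wear particles, and testing all materials addresses it. The dead-cell stain and isotypes cover toxicity and nonspecific binding, while blinding protects the morphology scoring. Perfusion is shared by every group, so flow alone cannot masquerade as a particle effect.

But what shows that the cells are resting when the particles arrive? Every one has spent 48 hours in 400 µM of a modified sugar, a high concentration for metabolic labelling, and is then held by its surface glycans. Peracetylated sugars can stress cells without killing them, and altering or clustering sialylated receptors could change macrophage signalling. Anchoring could also alter spreading, which is exactly what phalloidin reports. Activation by this preparation is only a risk, but it bears directly on the aim.

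Would the medium-only channels reveal it? They contain the same tagged, anchored cells, and normalisation sets their value to one whatever their state. A raised baseline could hide a modest particle response, while priming could produce a response that resting cells would never give.

Does LPS rescue the interpretation? Only partly. A clear response would show that the cells can be activated further, but partly activated macrophages can still respond to such a strong stimulus. More doses or repeats would inherit the same ambiguity.

The missing reference is therefore an untagged cell. Since it cannot anchor through cyclodextrin, the comparison needs an ordinary culture surface, with tagged cells alongside to separate the effect of labelling from that of the channel.

I would spend the spare days on one baseline experiment. Compare vehicle-treated and tagged cells on coverslips with tagged cells anchored under perfusion, all after 24 hours in medium, using unnormalised CD86 and morphology with matched imaging. Include LPS-treated untagged cells for scale. If the baselines differ little relative to that response, run the study unchanged. If tagging shifts them towards activation, lower the sugar concentration first, and if only the channel does, adjust anchoring or flow before adding titanium.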